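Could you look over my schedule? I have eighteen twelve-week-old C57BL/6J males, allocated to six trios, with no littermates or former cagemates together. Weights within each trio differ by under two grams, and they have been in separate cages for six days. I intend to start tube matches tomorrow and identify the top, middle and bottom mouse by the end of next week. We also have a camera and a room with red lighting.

Use that room before you use the tube. Males acquainted only through tube matches tend to keep trading wins for the week you have allowed, probably because they have had no territory to contest.

First, stage six resident-intruder encounters per trio, so that every mouse hosts both partners. Film each for 30 to 60 minutes in dim red light.

From the footage, time escape, avoidance, curling and upright fending, then calculate own defensive time divided by both animals' combined time. Expect high scorers to rank low. Attacks and weight are unlikely to tell you the order.

Next, run at least seven days of tube tournaments, each containing two round robins with the order flipped for the second. Measure how many ranks persist between rounds and each pair's streak of repeated results, capped at three and zeroed at reversals. Wait for four round robins with identical ranks.

Laboratories differ on this effect, and the support comes from just one, so verify that your trios beat coin-flip simulations on both measures.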